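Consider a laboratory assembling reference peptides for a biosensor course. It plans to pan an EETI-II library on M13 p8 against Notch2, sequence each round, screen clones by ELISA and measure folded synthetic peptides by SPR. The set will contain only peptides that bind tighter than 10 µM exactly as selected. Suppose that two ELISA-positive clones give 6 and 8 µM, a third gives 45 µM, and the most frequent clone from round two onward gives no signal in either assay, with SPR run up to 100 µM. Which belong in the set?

The peptides that bind at 6 and 8 µM belong in the set, and ordinary screening is enough to decide this.

A negative screen can mislead when the purpose is to choose parents for affinity maturation. In selections of this kind, a clone that takes over the pool early can bind too weakly for ELISA or SPR and still give rise to a submicromolar descendant. A laboratory that intended to evolve its hits, and had only weak ones, would have reason to examine such a clone before discarding it.

This laboratory, however, will use the sequences exactly as selected. What their descendants might achieve has no bearing on the choice, and SPR on the folded synthetic peptide measures the very property required. Even proof that the frequent clone binds on phage would not bring its free peptide within the cutoff.

The procedure is therefore to rank the peptides by dissociation constant and apply the 10 µM limit. Record the frequent clone as showing no detectable binding up to 100 µM, exclude it along with the 45 µM peptide, and stock the other two.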